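A piece of roughened plastic can take bacteria out of water, probably because they stick to it. Coat it with a fluorinated, light-activated disinfectant, and it removes few in the dark. Subtract the bare plastic's loss, and you undercount the killing by light. The general point is that a supposedly blank control can do some of the treatment's work.

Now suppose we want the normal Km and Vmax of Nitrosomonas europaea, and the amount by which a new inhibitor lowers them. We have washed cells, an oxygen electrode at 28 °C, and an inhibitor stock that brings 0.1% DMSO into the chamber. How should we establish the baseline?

The tempting choice, solvent alone, is our bare plastic. If it slows the cells, we set normal capacity too low and understate the total fall from normal. One difference matters: the coating replaces the plastic surface, whereas DMSO stays with our inhibitor, so we still need the solvent control.

We also need cells without it. At 0.1%, DMSO can depress both apparent parameters by roughly 10% to a third while growth looks fine, and Nitrosospira multiformis seems more vulnerable still. The reason is unknown and labs disagree, so check. Split four independent cultures among medium, solvent and inhibitor, and run every curve to saturation. Report normal kinetics from medium alone, and the solvent's effect separately.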